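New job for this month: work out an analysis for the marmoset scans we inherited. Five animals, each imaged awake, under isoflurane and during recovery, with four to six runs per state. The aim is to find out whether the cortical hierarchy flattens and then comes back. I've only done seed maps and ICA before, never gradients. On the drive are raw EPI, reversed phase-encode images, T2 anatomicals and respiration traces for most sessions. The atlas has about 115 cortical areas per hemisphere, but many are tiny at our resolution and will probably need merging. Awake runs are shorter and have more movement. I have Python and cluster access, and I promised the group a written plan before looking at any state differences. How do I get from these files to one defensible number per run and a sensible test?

I would use the distance between sensory and association cortex along an aligned gradient, which is steadier than the full range.

1. Correct motion and distortion (FSL topup), then register through the T2 to your atlas (ANTs).
2. Regress motion, white matter and CSF, filter at 0.01 to 0.1 Hz, and censor spikes. Reserve respiration and global signal regression for sensitivity checks.
3. Merge small neighbouring areas until each has roughly ten usable voxels. Match retained frame counts across runs, ideally keeping at least five minutes.
4. Embed each correlation matrix in BrainSpace using diffusion maps, cosine affinity, sparsity 0.9, alpha 0.5 and ten components. Disconnected affinity graphs inflate distances, so if any occur, lower sparsity for all runs.
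5. Procrustes align, without scaling, to a template weighting animals and states equally. Choose the hierarchy axis anatomically, since it may not come first.
6. Subtract mean sensory from mean association scores, using predefined areas.
7. Average within animal and state, then test awake minus isoflurane and recovery minus isoflurane with paired t tests, showing intervals and all five animals.

An exact sign-flip test avoids assuming normality, but its smallest two-sided p is 0.0625, so declare any one-sided hypothesis now. If embeddings are unstable, project runs onto the fixed template instead.

Include a motion-matched repeat in the plan, because movement alone could produce an apparent flattening and recovery. Also plan repeats with cosine and normalised angle at sparsities 0.9, 0.5 and 0.1, reporting all and checking that directions agree. With coarse parcels, the usual normalised angle at 0.9 may miss flattening that cosine or denser matrices detect.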